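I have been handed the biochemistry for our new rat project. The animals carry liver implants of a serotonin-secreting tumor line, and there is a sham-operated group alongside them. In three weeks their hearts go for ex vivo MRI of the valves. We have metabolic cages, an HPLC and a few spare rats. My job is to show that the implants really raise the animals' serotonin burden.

A urinary metabolite reports only the share of a compound that leaves by that route. Patients are assessed by 5-HIAA, from the monoamine oxidase pathway, but mice can also glucuronidate serotonin. That may explain why mice with these tumors can have nearly normal 5-HIAA while their right heart valves remodel. The explanation is untested, labs disagree, and I have rats, so I should pilot both 5-HIAA and serotonin itself in the spares before choosing.

Could I use blood? Peripheral samples may miss the excess, probably through lung clearance, and a needle in the right ventricle could spoil the MRI.

So I will collect 24-hour urine individually and freeze it promptly. After thawing, I will spin it at 2,000 × g for ten minutes at 4°C, acidify to pH 2–3, and measure unconjugated serotonin by electrochemical HPLC. Each rat gets a value of ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], which I will compare with shams and plot against right valve volumes. Flat 5-HIAA alone will not persuade me that the implants failed.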